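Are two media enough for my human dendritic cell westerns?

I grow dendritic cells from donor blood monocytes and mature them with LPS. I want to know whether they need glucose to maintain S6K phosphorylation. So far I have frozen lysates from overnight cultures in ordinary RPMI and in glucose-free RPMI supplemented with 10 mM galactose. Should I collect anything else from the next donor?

Your only glucose-free medium contains galactose, so you may have no energy-starved cells at all. Galactose supports little glycolysis, but respiration can cover the deficit. In activated mouse dendritic cells, that keeps AMPK inactive and S6K phosphorylated, whereas simply reducing glucose activates AMPK and suppresses mTORC1.

For the next donor, add a glucose series without any substitute sugar, such as 10, 5, 2, 0.5 and 0 mM. Stimulate for 8 hours in ordinary medium, wash, and transfer to the test media with dialysed serum for roughly 20 hours. Include 20 nM rapamycin as your mTORC1-off reference. Probe for pS6K, pS6 and the AMPK substrate pACC, and check survival. You are looking for pS6K to fade as pACC strengthens. HIF1α is no shortcut, since it can vanish in galactose while mTORC1 is active.

The evidence is qualitative and comes from mouse cultures, where respiration recovers because nitric oxide production stops. Human monocyte-derived cells make little nitric oxide and may behave differently, so probe your frozen lysates for pACC too.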